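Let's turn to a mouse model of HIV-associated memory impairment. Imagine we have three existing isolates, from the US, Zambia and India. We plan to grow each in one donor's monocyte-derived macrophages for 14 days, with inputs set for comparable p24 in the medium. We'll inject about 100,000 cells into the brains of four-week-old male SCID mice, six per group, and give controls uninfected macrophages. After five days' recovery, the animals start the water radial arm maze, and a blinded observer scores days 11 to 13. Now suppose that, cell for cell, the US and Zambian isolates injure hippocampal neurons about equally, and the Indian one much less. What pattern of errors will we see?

The path from culture to maze begins with p24 in the medium, which is left behind when the cells are harvested. Equal p24 could come from many modest producers or fewer strong ones, and some cells will then be lost in the needle or die in the brain. To reverse the ranking, however, the Indian inoculum would need enough extra infected cells to offset its much lower toxicity. With one donor, matched output and equal cell numbers, so large an imbalance is unlikely. Staining the grafts for p24 and a human macrophage marker would check it.

Next, the graft must last long enough to injure neurons. Mouse cells do not sustain the infection, so the source dwindles, but SCID mice tolerate human macrophages for weeks and synaptic damage can outlast them. Needle injury and inflammation from the graft itself are shared by the controls.

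The US and Zambian groups should therefore make the most errors on days 11 to 13, at similar levels, especially as working memory load rises. Controls should make the fewest. The Indian group should fall between them, nearer the controls, and may be indistinguishable from them with six mice per group.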